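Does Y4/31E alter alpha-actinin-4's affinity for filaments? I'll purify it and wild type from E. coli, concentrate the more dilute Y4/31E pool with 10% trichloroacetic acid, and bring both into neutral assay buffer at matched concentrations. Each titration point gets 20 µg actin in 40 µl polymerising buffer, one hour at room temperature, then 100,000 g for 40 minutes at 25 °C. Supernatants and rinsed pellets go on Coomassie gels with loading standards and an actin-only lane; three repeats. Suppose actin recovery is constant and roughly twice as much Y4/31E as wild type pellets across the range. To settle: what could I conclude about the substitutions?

The assay counts anything in the pellet as bound, so it depends on both proteins staying soluble unless filaments carry them down. Could Y4/31E be pelleting on its own? Two glutamates in a flexible tail would give little reason to expect that, but the preparations also differ in handling. Only Y4/31E goes through 10% trichloroacetic acid, which concentrates protein by denaturing and precipitating it. Alpha-actinin is a large, multidomain dimer, and returning it to neutral buffer is unlikely to refold it cleanly. Much of it will probably remain aggregated, and 100,000 g for 40 minutes will bring large aggregates down with or without actin.

That could easily supply the whole difference. For illustration, if 25% of wild type pellets by binding, an insoluble fraction of 50% in Y4/31E would double the signal with no binding at all. Aggregate also scales with the amount added, so the excess would persist across the titration. Meanwhile, any soluble but misfolded protein would bind poorly, so I couldn't even infer the direction of a real effect.

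None of my controls separates these possibilities. The actin-only lane and constant actin recovery show that the filaments behave consistently. Matched concentrations and loading standards measure total protein regardless of folding. Rinsing leaves aggregates in the pellet, and three repeats would reproduce the same damage.

I need fresh Y4/31E, concentrated by centrifugal ultrafiltration, with wild type handled identically. I should pre-spin both at 100,000 g, measure concentrations afterwards, and subtract a no-actin pellet at every titration point before fitting binding curves. Merely clearing the acid-treated stock would not ensure that what remains is native.

As planned, I could conclude nothing about the substitutions' effect on affinity. The doubled pellet would most likely be acid-denatured protein.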